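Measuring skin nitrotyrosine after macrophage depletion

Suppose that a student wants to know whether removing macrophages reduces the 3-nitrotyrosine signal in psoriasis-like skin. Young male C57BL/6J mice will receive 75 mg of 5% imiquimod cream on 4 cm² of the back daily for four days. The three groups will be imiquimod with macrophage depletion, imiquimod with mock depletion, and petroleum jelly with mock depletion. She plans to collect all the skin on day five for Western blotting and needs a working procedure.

The planned endpoint is suitable. Next-day collection becomes a problem when the aim is to detect the effect of tempol, which lowers this signal within 30 minutes of injection but leaves it back at diseased levels by 24 hours. None of these groups receives tempol. Both the rise with imiquimod and its reduction by macrophage depletion can be detected at an ordinary endpoint, so the student should proceed as follows.

1. Euthanize the mice on day five, mixing the groups through the session and keeping the time since the final application similar.

2. Cut skin from the same part of the treated area in each animal. Snap-freeze it immediately and store it at −80°C.

3. Homogenize the tissue in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS containing protease and phosphatase inhibitors. Clear the lysate and measure protein with an assay that tolerates SDS.

4. Separate 50 µg of protein per lane by SDS-PAGE, with every group represented on each gel.

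5. Transfer the proteins to PVDF and block the membrane in 5% skimmed milk.

6. Incubate overnight at 4°C with mouse anti-3-nitrotyrosine, clone 39B6, at 1:500. Wash, apply peroxidase-conjugated anti-mouse IgG at 1:2000, and wash again.

7. Detect by chemiluminescence, using an exposure that leaves the lanes unsaturated. Probe for GAPDH as the loading control.

8. Divide the intensity of each whole lane by its GAPDH intensity, and treat each mouse as one observation.

The difference between the two mock-depleted groups gives the rise with disease. The difference between the two imiquimod groups answers the student's question. If the depleted animals have lower ratios, she should conclude that the depletion treatment reduces the 3-nitrotyrosine signal in inflamed skin.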